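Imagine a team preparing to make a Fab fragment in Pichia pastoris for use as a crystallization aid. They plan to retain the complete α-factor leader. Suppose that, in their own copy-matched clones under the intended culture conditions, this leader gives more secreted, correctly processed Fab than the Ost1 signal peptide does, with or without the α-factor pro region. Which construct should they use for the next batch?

Keep the complete α-factor leader. The choice follows from how product reaches the medium.

A chain must be made, enter the endoplasmic reticulum, travel out of the cell and have its leader removed properly. Approximately, then:

Useful yield = amount made × fraction entering × fraction of those secreted × fraction of those correctly processed.

A leader can affect several terms at once. For superfolder GFP in wild-type Saccharomyces cerevisiae, Ost1 takes care of entry, while adding the pro region increases loss to the vacuole and lowers secretion. That is a case for fusing directly to Ost1. Poor secretion or faulty processing of another protein would also justify revisiting its leader.

The fractions depend on cargo and host, however, and labs reach different rankings, so the deciding check is to compare all three leaders locally. Matching copy number removes gene dosage as an explanation, and measuring correctly processed protein in the medium captures all the terms together. This team already has exactly that information for its own Fab, host and conditions. They should grow the next batch with the complete α-factor leader as planned.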